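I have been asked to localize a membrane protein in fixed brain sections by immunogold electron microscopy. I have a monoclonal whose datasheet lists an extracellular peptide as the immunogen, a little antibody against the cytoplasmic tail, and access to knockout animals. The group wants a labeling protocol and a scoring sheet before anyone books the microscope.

I am tempted to omit permeabilization and score only external gold, but the datasheet cannot tell me which side will label. K57/1 was raised against an outer loop of Kv4.2 and specifically labels the cytoplasmic side in aldehyde-fixed rodent brain. That is thin evidence for what any other antibody will do, so I need to look at mine.

I will begin with a pilot permeabilized by sucrose cryoprotection and freeze-thawing, guided by any images of this clone in similarly fixed tissue. Above all, the sheet will have columns for both sides of cleanly cross-sectioned membranes.

The tail antibody and knockout sections will go through the same run, ideally with an independent marker for the relevant cells. I will then check the compartment with peroxidase, or inspect both faces of SDS-digested replicas.

If the gold is inside, matches the tail antibody and is lost in the knockout, I will accept it without claiming a new topology. Only then will I write the counting rule, using the side I actually saw.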